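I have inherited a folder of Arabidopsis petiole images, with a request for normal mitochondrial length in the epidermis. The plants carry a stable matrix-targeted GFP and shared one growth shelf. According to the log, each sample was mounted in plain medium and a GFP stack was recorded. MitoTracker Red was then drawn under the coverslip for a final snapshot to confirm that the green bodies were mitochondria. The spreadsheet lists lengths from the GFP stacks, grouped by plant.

My first job is to establish what had touched the tissue when the measured images were taken. MitoTracker Red can make mitochondria look bigger and more elongated, and any real elongation would show in the green channel too. If these stacks had been recorded after staining, I would need unstained plants before calling the lengths normal.

The log settles it. The stacks came first, and dye added afterward cannot change an image already saved. These are measurements of unstained reporter tissue, so I have no reason to run a mock-staining control or adjust the values.

I will proceed as usual. I will check a selection of outlines against the raw images, confirm that the segmentation settings stayed constant, and find the median length for each plant. Then I will average those medians and calculate a confidence interval with plants as the replicates.

My summary will give this as the petiole epidermal baseline measured with matrix GFP under our lighting. The red snapshots will serve only to document the marker's location.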